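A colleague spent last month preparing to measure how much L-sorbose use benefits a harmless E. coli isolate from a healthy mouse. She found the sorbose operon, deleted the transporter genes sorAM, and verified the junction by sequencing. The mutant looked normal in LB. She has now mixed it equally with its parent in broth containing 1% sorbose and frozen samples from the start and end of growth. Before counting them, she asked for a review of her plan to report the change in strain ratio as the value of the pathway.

The main weakness is the choice of gene. Sequencing shows that sorAM is gone, but the mutant may still grow on sorbose. Phosphotransferase transporters overlap in specificity, and all the sorbose enzymes remain ready to process whatever another transporter delivers. A tie with the parent could therefore conceal most or all of the pathway's value.

I recommend deleting sorE in frame in the parent. Its product, sorbose-1-phosphate reductase, is the first enzyme after uptake and has no likely substitute. The next enzyme, SorD, is a riskier target because sorbitol metabolism supplies a counterpart.

A sorE mutant may be inhibited by sorbose, which would exaggerate the parent's nutritional advantage. She should measure that separately as she validates the strain.

1. Incubate washed parent and mutant cells with sorbose as the only carbon source, and with no carbon. Wait about 72 hours, because slow use can take two days to show.
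2. Record replicate broth curves with and without sorbose, and calculate R as the area under the curve with sugar divided by the area without. A mutant R near one suggests a clean block. Beyond replicate scatter, a higher value suggests continued use, especially if the broth acidifies, and a lower value indicates inhibition.
3. If there is inhibition, titrate sorbose to seek a level that helps the parent without hurting the mutant.
4. Verify normal growth on glucose and rescue by an intact sorE.
5. Repeat the competition in broth with and without sorbose. Divide the final mutant-to-parent ratio by the initial one, expecting about one without sorbose. If inhibition remains, report lost nutrition and sugar sensitivity as a combined effect.

The evidence for these gene choices is narrow, and both alternative uptake and sugar-phosphate toxicity are inferred. She should include her sorAM strain in steps 1 and 2. If those exclude a bypass, her frozen samples remain useful.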